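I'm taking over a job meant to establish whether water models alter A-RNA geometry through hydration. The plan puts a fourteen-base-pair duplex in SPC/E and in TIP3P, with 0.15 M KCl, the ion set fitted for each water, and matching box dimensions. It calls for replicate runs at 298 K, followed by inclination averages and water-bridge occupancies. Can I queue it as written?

I'd normally worry about a box-size artefact, but the dimensions match.

The weakness is a control that is equal only in its nominal amount. A target responds to what actually reaches it, and two versions of an additive can reach it to different extents at one concentration. Here the two ion sets are those versions, and the RNA surface is the target. Since they change in step with the water, I would see more inclination in SPC/E and over-credit hydration. Bridge occupancies couldn't expose the mistake.

So it isn't ready. The SPC/E ion parameters load more K⁺ onto the phosphates and major groove, and until I test this duplex I should regard them as the likely main cause of any extra inclination.

I'll expand the two systems to four by trading ion sets, with ion numbers unchanged, and label the new ones as diagnostic. I'll average inclination over the inner ten pairs. I'll also count cations by distance to the nearest RNA atom, placing shell boundaries at the minima near 3.5 and 6.3 Å. Then I can see whether binding and shape follow the ions, and whether any difference between waters at a fixed ion set exceeds my replicate spread.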